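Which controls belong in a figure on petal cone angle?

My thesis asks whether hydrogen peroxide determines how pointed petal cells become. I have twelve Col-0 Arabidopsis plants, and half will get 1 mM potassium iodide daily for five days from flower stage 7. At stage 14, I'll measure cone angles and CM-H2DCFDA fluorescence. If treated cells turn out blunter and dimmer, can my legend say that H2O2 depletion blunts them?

Best answer: That claim needs more evidence, starting with a superoxide stain. Repeated potassium iodide (KI) increases the dihydroethidium (DHE) superoxide signal in mature Arabidopsis petals. Your planned measurements would look the same whether peroxide changed alone or superoxide changed with it.

The increase comes from pictures of a single dye that were never quantified. Results also vary between labs, since KI decreases superoxide staining in Arabidopsis roots exposed to pathogens or carrying mutations that overproduce reactive oxygen species. Find the direction in your material this way:

1. Collect stage 14 petals from several mock and several KI plants. Assign separate petals to each dye.
2. Prepare both dyes in 50 mM PBS, pH 7.4.
3. For superoxide, incubate in 40 µM DHE for 30 minutes. Excite at 514 nm and collect 520–600 nm.
4. For H2O2, incubate in 10 µM CM-H2DCFDA for 30 minutes and wash three times in PBS. Excite at 488 nm and collect 500–570 nm.
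5. Hold each dye's imaging settings constant across treatments.
6. Measure equivalent epidermal regions in ImageJ and express each signal relative to mock. Both dyes give relative oxidation readings, and neither is fully specific.
7. Follow any DHE shift, up or down, with nitroblue tetrazolium (NBT) staining. This matters because an effect of KI on DHE uptake or oxidation would pass for a superoxide change.

A drop confined to the H2O2 signal would make your explanation more plausible and call for a second scavenger to confirm it. With your regimen, though, expect DHE to brighten, and staining cannot tell you which change shapes the cells. Once NBT agrees, put both fluorescence panels beside the cone angles and write that KI blunts the cells while lowering the H2O2 signal and raising the superoxide signal.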